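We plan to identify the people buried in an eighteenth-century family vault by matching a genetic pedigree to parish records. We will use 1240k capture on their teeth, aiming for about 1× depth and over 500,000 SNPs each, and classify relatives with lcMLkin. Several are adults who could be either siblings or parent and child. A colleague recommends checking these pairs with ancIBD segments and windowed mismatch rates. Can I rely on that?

Run the checks before attaching any names, and weigh them alongside the rest of the family. At this data quality, lcMLkin occasionally puts a parent and child among the siblings, even with your SNP counts and with every other pair correctly placed. Left unchecked, that call would merge two generations. The checks can catch it, although this falls short of showing that they outperform lcMLkin in general.

Impute each person separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. Expect a parent and child to share almost all of the autosomes, in about one piece per chromosome. Siblings share around three quarters, in more pieces.

For questionable pairs, plot mismatch rates in 1 Mb windows with BREADR, beside secure pairs of each type at similar coverage. A flat profile favours parent and child.

Where both checks oppose lcMLkin, adopt their answer provisionally and test it against ages, sexes, uniparental markers and other relatives. Assign names where these agree, and list any pair still in conflict simply as first-degree relatives.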